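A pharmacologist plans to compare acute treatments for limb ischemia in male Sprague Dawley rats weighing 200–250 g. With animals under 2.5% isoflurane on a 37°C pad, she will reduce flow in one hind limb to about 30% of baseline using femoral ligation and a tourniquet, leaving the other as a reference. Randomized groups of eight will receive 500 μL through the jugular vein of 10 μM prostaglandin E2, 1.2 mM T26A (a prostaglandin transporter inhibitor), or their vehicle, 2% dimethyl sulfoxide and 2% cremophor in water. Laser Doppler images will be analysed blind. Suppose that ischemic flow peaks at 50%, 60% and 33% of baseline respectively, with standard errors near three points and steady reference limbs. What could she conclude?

Let's start with what laser Doppler needs: superficial tissue with stable temperature, optics and red cell concentration. Warmed, anaesthetised rat limbs suit it well, provided we read the signal mainly as skin perfusion.

Could the injection upset that? We are adding 0.5 mL to roughly 15 mL of blood, or about 3%, including only 10 μL each of dimethyl sulfoxide and cremophor. The fluid is hypotonic in effect and the solvents can be vasoactive, but they would need to add 20–30 points to explain the responses. Vehicle alone moves flow from about 30% to 33%, and every group receives it. Substantial masking is also unlikely, since vehicle doesn't lower flow.

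We might also suspect a systemic change in pressure or anaesthetic depth, but steady reference limbs and the flat vehicle response argue against one large enough to matter.

With a standard error of about four points on each difference, we can conclude that both treatments acutely improve ischemic limb perfusion, prostaglandin E2 by about 17 points over vehicle and T26A by about 27. T26A's ten-point lead is suggestive, but borderline after allowing for multiple comparisons, and applies only to these doses. We have not established greater potency, deep muscle reperfusion or lasting tissue rescue.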